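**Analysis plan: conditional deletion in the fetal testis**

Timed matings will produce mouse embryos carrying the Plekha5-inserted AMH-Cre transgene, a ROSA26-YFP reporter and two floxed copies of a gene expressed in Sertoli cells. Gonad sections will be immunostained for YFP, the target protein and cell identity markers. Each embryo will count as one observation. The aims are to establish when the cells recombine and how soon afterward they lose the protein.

The usual design centers on the cited embryonic day (E) 14–15 and treats E12.5 as negative, which can miss both transitions. Published dates establish only that deletion has already occurred. Essentially all Sertoli cells can be YFP-positive by E12.5, with protein loss following about a day later.

**Sampling.** We will collect E11.5, E12.5, E13.5 and E14.5, sexing E11.5 embryos by PCR. If litters are scarce, we will stain E12.5 first and move earlier if labeling is complete. Controls will carry Cre and reporter with wild-type target alleles.

**Scoring.** We will identify Sertoli cells by GATA4 or WT1 and, once cords form, their position, excluding the PAX8-positive rete testis. We will calculate YFP-positive Sertoli cells divided by all Sertoli cells, and protein-negative YFP-positive cells divided by all YFP-positive cells. PCR on sorted fetal YFP-positive cells will confirm target excision.

**Reporting.** Each transition will be given as an interval. A fully labeled first stage will be reported as "recombined by" that age.

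**Limits.** Supporting evidence is limited and laboratories disagree. We will test whether E11.5 is negative and measure the lag for our allele.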